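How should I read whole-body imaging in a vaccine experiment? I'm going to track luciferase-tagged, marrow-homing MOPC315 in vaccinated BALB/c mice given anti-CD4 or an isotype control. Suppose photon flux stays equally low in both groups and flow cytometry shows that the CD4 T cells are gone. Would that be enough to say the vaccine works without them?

No. Anti-CD4 appears to slow this myeloma in vaccinated BALB/c mice, which could hide lost protection. Your isotype doesn't bind CD4, and flow only confirms that host cells disappeared. Image unvaccinated, challenged mice too, comparing both antibodies on your intended schedule. If anti-CD4 slows growth, try transferring vaccinated donors' T cells, complete or with CD4 cells sorted out, into separate naive mice, then challenge without antibody. Start small, because success here is uncertain. Leave the CD4 question open in your write-up until you have ruled out an offsetting effect.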